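Can treating samples identically be unfair? Some sensors rely on a DNA strand refolding when it binds a target. At certain temperatures a strand still binds but gives no signal, probably because it is already folded. A screen at that temperature rejects a usable strand.

Similarly, primary lung alveolar cells need fibroblasts as companions in culture, while their stem-cell-derived counterparts lose identity markers in that company. Giving both fibroblasts makes the derived cells look like poorer copies than they are.

Both comparisons penalise whichever candidate the common conditions suit least.

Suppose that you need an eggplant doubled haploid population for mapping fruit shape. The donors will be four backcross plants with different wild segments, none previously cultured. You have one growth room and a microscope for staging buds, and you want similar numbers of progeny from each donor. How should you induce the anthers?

The donors are your candidates, and the induction medium acts as the temperature or fibroblasts did. Defaulting to one recipe could leave some donors, and their segments, missing from the map.

Eggplant genotypes that yield only callus on standard 2,4-D and kinetin medium can yield direct embryos within a month on a zeatin riboside medium. The evidence is from one family and the mechanism is unknown, so pilot both.

1. Select anthers rich in vacuolate microspores from each donor.
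2. Prepare standard C medium, and half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside.
3. Plate three replicates of 15 anthers per donor on each.
4. Count normal embryos separately from callus.
5. Scale up each donor on its better medium.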